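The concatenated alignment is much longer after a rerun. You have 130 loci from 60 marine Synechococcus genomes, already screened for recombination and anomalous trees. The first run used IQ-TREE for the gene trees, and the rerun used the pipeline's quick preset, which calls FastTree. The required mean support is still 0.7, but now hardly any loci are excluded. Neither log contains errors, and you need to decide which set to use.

Use the IQ-TREE selection, and get your speed from its fast mode: `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Assign one locus to each core, and narrow the models with `-mset` if needed. Keep loci whose average internal support, with zeros included, reaches 70, which is 0.7 after scaling.

The extra loci have gained no information. FastTree's SH-like supports simply tend to come out much higher than IQ-TREE's SH-aLRT supports, so an unchanged cutoff can all but switch off the filter. Poorer model fit is the suspected cause, although the treatment of identical sequences and very short branches may contribute.

If the quick preset is essential, confirm that it runs `FastTree -nt -gtr -gamma` in double precision. Take both programs' scores for about 50 representative loci, and choose the FastTree cutoff that gives the fewest disagreements about passing. This remedy has not been validated, so check it against the remaining loci. Drop the preset if the programs order the loci very differently. Whichever you use, report its name, model, cutoff and retained fraction.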